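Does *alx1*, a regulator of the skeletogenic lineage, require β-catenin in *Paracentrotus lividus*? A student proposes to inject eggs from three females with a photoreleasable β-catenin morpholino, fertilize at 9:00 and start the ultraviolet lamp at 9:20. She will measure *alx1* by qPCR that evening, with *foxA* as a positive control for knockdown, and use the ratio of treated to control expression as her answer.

The twenty minutes between sperm and lamp are what matter. The β-catenin available to an embryo is the sum of what was already present, what is translated before release, and what is translated afterward through lag or leak. Her ratio tests dependence only if that sum is too small to activate a dependent gene.

For skeletogenic genes, this schedule fails that requirement. They remain within twofold of controls, although most embryos become animalized and a block before fertilization removes their expression. Which contribution is responsible is not known, so she also could not conclude that twenty minutes of translation is enough.

Her positive control cannot expose the problem, because *foxA* disappears even with release at four hours. She needs the skeletogenic marker *tbr* beside it.

The design follows. She should inject plain morpholino into unfertilized eggs from each female, confirm loss of both markers, and compare *alx1* with controls by qPCR and in situ hybridization. Loss establishes dependence, while independence requires normal amount and distribution in those embryos. She should record an unchanged ratio from the 9:20 group alone as inconclusive.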